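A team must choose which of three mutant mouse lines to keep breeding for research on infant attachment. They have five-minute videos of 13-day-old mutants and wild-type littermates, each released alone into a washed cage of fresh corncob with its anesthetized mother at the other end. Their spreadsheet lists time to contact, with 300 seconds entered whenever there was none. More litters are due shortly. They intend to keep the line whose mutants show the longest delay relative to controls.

**1. Can the spreadsheet support this choice?**

It cannot do so yet. On entirely clean bedding, most pups this age may freeze, even with their mother's scent available. A more fearful line could therefore appear less attached, while a real deficit could vanish because the controls also time out. The team should score the videos for immobility before dropping any line.

**2. How should the coming litters be tested?**

The whole floor should smell familiar. For each pup, mix 30 cc of soiled bedding from its own home cage with 100 cc of clean corncob, and spread it evenly. Between pups, clean and dry the cage and lay another portion. The evidence for this recipe is limited, so confirm that most wild-type pups from several litters reach the mother. If they freeze, revisit the bedding before extending the trial.

**3. What would then justify keeping a line?**

Its mutants should move readily yet reach the mother later, or stay with her less, than their wild-type littermates. The comparison should account for litter and treat non-arrivals as censored at 300 seconds.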